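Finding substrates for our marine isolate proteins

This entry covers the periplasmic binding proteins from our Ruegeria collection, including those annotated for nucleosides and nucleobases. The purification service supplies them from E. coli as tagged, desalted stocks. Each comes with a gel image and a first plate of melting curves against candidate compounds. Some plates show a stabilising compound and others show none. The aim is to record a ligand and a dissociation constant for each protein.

Do not record a negative until the stock has been stripped and its first plate repeated. Metabolites from the host can remain bound, and a true ligand can go from no shift at millimolar concentration to roughly 10 °C after stripping. This rule holds even though equilibrium calculations predict that excess ligand should stabilise occupied protein.

1. Dialyse against four successive volumes of fresh buffer with vigorous agitation. This is the step that matters most. Only about KD/(KD + [empty protein]) of the ligand is free to diffuse away, so 15 µM empty protein with a KD of 0.1 µM slows clearance about 150-fold.

2. Rerun the original plate with 20–40 µM protein and 1–2 mM compounds, since it may already contain the answer. Then complete the predicted class, because annotations often miss the exact compound.

3. If there is no response, unfold in 6 M guanidine hydrochloride to release stubborn ligand. Refold through two dialyses, filter, confirm a cooperative melt and screen again. A good curve is evidence of folding only, so do not label the stock empty on that basis.

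4. Take compounds giving about 2 °C or more, and their relatives, to isothermal titration calorimetry. Small shifts can accompany tight binding, while large ones may yield no measurable heat.

5. Check the fitted stoichiometry using accurate concentrations. It should approach one, and a much lower value suggests occupied or inactive protein. Strip further and look for a higher value and a lower baseline melting temperature, both of which support ligand removal.

6. Try other classes if stripped material still does nothing. Record it as unresolved, since the ligand may be untested, the site still filled or the protein misfolded.

This practice rests on a few proteins in which carryover was inferred, so use mass spectrometry when you need direct evidence. Expect less benefit for weak binders or for ligands absent from both host and medium.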